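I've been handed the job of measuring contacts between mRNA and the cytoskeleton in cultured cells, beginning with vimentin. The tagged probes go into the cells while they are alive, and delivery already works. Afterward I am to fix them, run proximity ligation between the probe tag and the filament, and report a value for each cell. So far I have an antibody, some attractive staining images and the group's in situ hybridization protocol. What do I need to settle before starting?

My instinct is to copy the paraformaldehyde (PFA) step to keep the RNA in place. But my hybridization will be over before any fixative touches the cells, so I should be asking what suits the protein.

For vimentin, that means 15 minutes of recovery in medium, 10 minutes in methanol and 2 minutes in acetone, with the solvents at the usual −20 °C. I can expect more ligation signal than with 1% PFA and about the same probe signal. Making the PFA in BRB80 won't close the gap. If I later detect actin with phalloidin, I will need PFA there, because methanol spoils that binding.

Those attractive images settle nothing, since filaments can stain well while contacts go undetected. Epitope masking might explain this, but that is a guess.

The evidence is narrow, so I'll try both fixatives on about 30 cells each, then repeat. I'll score puncta divided by probe volume, with untagged probes and depolymerized filaments as controls for each. I'll keep whichever gives the most specific ligation signal while preserving probe volume and filament structure.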